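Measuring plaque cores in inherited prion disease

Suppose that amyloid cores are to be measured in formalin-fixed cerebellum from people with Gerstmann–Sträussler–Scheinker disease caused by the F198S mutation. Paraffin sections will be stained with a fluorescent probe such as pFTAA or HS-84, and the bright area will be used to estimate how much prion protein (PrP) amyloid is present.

Stain these cores with thioflavin S. In this tissue, pFTAA and HS-84 leave them dark and light a surrounding rim, so the bright area measures the wrong structure. That rim signal probably comes from amyloid-β (Aβ), and an absence of tau deposits does not make it PrP.

Thioflavin S also binds Aβ and can merge rim with core. Immunostain one neighbouring section with a mid-region PrP antibody, such as 3F4 after formic acid treatment, and another for Aβ. Measure the confirmed cores, use the Aβ pattern to exclude rims, and report rims separately.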